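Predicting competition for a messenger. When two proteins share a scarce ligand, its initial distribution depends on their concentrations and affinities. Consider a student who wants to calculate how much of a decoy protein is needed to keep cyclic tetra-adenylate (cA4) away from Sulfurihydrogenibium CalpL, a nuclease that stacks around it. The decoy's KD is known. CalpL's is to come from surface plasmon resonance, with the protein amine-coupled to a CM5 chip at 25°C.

A KD from one densely coated chip will make her underestimate the decoy required. Closely spaced CalpL molecules assemble and cleave cA4, and a 1:1 fit mistakes product release for dissociation, inflating the KD about 50-fold.

She should halve the coupling concentration across separate surfaces, starting at 1000 nM, until the fitted cA4 KD stops falling. Alongside, she should run non-cleavable 2′F-cA4, whose KD is independent of density and agrees with that plateau. She should then report both values and enter the cA4 plateau in her competition calculation.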